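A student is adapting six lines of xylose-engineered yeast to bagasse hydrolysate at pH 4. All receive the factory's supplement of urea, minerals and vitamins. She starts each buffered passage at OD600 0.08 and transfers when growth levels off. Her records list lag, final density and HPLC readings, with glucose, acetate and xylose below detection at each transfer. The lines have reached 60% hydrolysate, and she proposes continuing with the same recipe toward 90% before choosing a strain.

Question 1. When can passaging solely in a cheap production medium select the wrong yeast?

It can happen when poorly nourished cultures stop growing before they reach xylose, which they use after hexoses and acetate. Transfers then probably favour survival and a quick start without rewarding xylose use. Giving most lines yeast extract helps such cultures reach that last phase.

Question 2. Does this student need to change her supplement?

She does not. Her xylose is gone at every transfer, so the factory recipe already carries the cells through the phase she wants to select on. Yeast extract would add expense and could favour cells that depend on nutrients the factory will not supply. Her proposal is sound.

Question 3. How should she complete the work?

She should keep her medium and small inocula, raising the hydrolysate concentration whenever lag and final density stop improving. Her routine sugar measurements should continue as she approaches 90%. She can then test isolates from all six lines in concentrated factory medium, choosing by residual xylose and biomass, followed by lag.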